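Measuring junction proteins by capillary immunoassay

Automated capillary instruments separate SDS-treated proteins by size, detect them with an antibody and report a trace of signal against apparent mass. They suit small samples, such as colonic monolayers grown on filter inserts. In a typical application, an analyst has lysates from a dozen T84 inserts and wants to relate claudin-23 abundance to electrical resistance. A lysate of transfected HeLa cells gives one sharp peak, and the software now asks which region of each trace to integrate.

Leave that region undefined until depletion has identified the native peak. A window copied from the transfected lysate captures the monomer, whereas epithelial claudins can remain assembled in SDS. On slab gels, claudin-23 runs at about 32 kDa in transfected HeLa cells but can run near 130 kDa in T84 cells. A narrow window could therefore report zero for a sample rich in the protein.

Select a separation range that reaches well above 130 kDa, ideally about 15 to 250 kDa, and inspect the entire trace. Run T84 cells carrying a non-silencing control alongside two independent knockdowns, matched for confluence and differentiation. Integrate the peaks that shrink with both knockdowns, wherever they lie, and verify that junctional staining also weakens. A peak that survives effective depletion is probably nonspecific.

The 130 kDa figure rests on limited evidence, and apparent masses can differ between capillaries and gels, so establish the position on your own instrument. Report it with the lysis, reduction and heating conditions. A validated high peak is consistent with an SDS-stable oligomer, although its composition remains unknown.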